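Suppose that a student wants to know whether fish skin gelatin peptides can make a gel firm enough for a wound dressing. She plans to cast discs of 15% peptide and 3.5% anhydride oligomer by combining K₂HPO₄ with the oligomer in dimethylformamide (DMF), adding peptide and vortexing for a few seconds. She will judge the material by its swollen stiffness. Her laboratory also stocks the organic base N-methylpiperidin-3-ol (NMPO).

Her peptide first meets the phosphate at the moment it meets the cross-linker, and it gets only seconds of mixing.

**Question 1. Would soft discs show that fish peptides are unsuitable?**

They would not show that on their own. In gelatin peptide gels made with an anhydride oligomer and K₂HPO₄, this order can give lower stiffness than mixing peptide and phosphate beforehand. Whether fish peptides respond this way is an open question, so she should check before blaming the raw material.

**Question 2. Which preparation should she try first?**

She should add 40 µL of 0.87 M K₂HPO₄ to 160 µL of 37.5% (w/v) aqueous peptide, without substituting K₃PO₄. The essential step is to mix thoroughly for at least 30 s, until any white precipitate has disappeared. She then adds 200 µL of 7% (w/v) oligomer in DMF, shakes for 5 s and lets the gel set in a flat-bottomed glass vial, budgeting about three times as long as for NMPO. The discs dry for two days in room conditions and one day at 600 mbar, and are then washed for three days in phosphate-buffered saline.

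**Question 3. How can she tell whether the order matters for her material?**

She should cast three gels with premixed phosphate, three by her original procedure and three with NMPO, process them alike and compare their swollen stiffness. If the premixed gels are stiffer than the directly mixed ones, she keeps premixing. If all three sets agree, either order will do. If both phosphate sets are weak beside the NMPO set, she revisits the base dose and cure time. Should she have too little peptide for nine gels, she should mix peptide and phosphate until clear and add the oligomer last.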